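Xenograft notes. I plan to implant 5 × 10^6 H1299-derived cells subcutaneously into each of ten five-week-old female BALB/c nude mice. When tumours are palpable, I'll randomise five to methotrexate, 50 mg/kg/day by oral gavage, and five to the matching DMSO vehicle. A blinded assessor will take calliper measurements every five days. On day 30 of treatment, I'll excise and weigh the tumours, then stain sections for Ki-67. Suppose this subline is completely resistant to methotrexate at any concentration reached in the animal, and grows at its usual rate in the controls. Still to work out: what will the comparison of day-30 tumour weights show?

A fully resistant tumour should grow like the controls, provided its host stays well. The mouse's gut and marrow remain sensitive, though, and daily methotrexate gives them no time to recover. Mice tolerate roughly a few mg/kg/day on prolonged schedules, so 50 is far too much, even allowing for incomplete oral absorption. I expect diarrhoea, marrow suppression and severe weight loss, probably reaching humane endpoints within one to two weeks. Wasting could slow tumour growth and mimic efficacy. I need a tolerability pilot with lower or intermittent dosing, monitoring body weight and blood counts. As planned, there will probably be no day-30 comparison, and smaller tumours in any survivors would reflect host toxicity.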